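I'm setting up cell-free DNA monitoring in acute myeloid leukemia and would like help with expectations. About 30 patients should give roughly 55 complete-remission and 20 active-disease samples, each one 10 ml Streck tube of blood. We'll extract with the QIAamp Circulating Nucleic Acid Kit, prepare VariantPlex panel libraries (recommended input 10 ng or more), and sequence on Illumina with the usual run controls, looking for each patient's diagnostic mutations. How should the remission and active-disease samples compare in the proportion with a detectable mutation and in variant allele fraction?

What I'm really counting is the share of plasma DNA fragments that come from mutant cells. Most cell-free DNA comes from blood-forming cells, so leukemic marrow should be well represented, and Streck tubes limit dilution by leukocytes lysing after collection.

Would one tube be enough in remission? I'd expect 4 to 5 ml of plasma at roughly 5 to 10 ng/ml, or about 20 to 50 ng. Normal cell turnover supplies that even when no leukemia remains, so yields would have to be severalfold lower to miss 10 ng routinely. An occasional sample will fall short, but that won't undo the comparison. Ten nanograms is about 3,000 genome copies, which after library losses supports detection around 0.5 to 1%, so a negative won't exclude deeper residual disease.

Could I see mutations with the leukemia gone? Yes, because DNMT3A, TET2 and ASXL1 mutations often persist in preleukemic clones, sometimes at high fractions. That will add remission positives, and I'd tabulate them separately, but it is unlikely to erase the group difference.

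I expect detectable mutations in nearly all active-disease samples, commonly at allele fractions of roughly 10 to 50%, lower in early relapse. A smaller but substantial share of remission samples, perhaps around half, should be positive, mostly at a few percent or less, with some high values from persistent clones. One tube per sample should be adequate to show this.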